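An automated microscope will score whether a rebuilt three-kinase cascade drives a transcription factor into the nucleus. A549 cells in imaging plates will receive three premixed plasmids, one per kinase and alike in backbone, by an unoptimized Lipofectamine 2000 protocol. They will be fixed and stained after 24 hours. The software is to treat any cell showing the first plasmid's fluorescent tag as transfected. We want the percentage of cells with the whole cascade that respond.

Start with what enters the denominator. Let M cells show the tag, and let K of them show all three plasmids. If those respond with probability r and the rest stay silent, the software reports rK/M. That equals r only when K = M.

This cannot be assumed. Only about half of expressing cells detectably express all three plasmids, and more DNA and lipid will not raise the share. Some of the others perhaps express the missing product too weakly to register, so doubling the reported percentage is no sound correction.

Instead, count K directly. Give each plasmid its own color, separable from the stain. Image single-plasmid wells for unmixing, and set each channel's threshold on wells lacking only that plasmid. Then calculate

r = responding triple-positive cells ÷ all triple-positive cells.

A pilot plate also gives K/M. If it is close enough to one for your purpose, the original tag can serve. Otherwise, have the software require all three colors, and image enough fields to reach your target number of triple-positive cells.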